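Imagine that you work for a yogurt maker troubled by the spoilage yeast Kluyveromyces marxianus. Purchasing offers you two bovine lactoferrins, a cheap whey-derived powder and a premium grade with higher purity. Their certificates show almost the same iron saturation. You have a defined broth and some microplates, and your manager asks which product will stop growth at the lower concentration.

Most of you would count empty iron sites and pick the premium grade. But certificates rarely say how much protein is broken, and some lactoferrin fragments inhibit yeast much better than the whole molecule. Pure, intact material can be around sixteen times weaker, even once you strip its iron.

So look for fragments first. Run 2 and 100 micrograms per gel lane, and confirm the extra bands by MALDI-TOF. Next, make untreated, depleted and loaded versions of each product. Dialysis against pH 3 citrate and then water removes iron, while ferric nitrilotriacetate followed by dialysis loads it. Remeasure protein and iron, and determine all six MICs together, reaching about a milligram per millilitre. Versions of one product tell you about iron. The two depleted samples tell you about source.

What if the powder survives dialysis but iron inactivates it? You still haven't excluded fragments, because the bag may retain them and iron may hinder their release.

The fragment explanation is unproven, so test size fractions. And try your winner in yogurt, which may behave differently from broth.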